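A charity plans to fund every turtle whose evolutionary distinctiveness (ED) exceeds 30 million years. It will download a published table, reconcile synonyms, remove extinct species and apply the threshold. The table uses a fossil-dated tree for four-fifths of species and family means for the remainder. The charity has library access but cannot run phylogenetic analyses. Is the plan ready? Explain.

**Model answer.** Some decisions rest on figures taken from other organisms, and such figures import their source's characteristics. Similarly, a weight-loss rule for rescuing mice from liver injury acts too late in rats, probably because rats deteriorate sooner.

Here sampled turtles supply the figures for unsampled ones. Family means tend to overestimate, by about two-fifths for randomly missing species, so funds could be misdirected. Reports on imputation disagree, making checks necessary.

The plan needs revising, because imputed and tree-derived scores are unequal evidence. Apply the threshold to tree-derived scores, and check imputed species against independent literature. A split from the closest living relative more than 30 million years ago supports admission, whatever the imputed score. List species without evidence either way as unresolved.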